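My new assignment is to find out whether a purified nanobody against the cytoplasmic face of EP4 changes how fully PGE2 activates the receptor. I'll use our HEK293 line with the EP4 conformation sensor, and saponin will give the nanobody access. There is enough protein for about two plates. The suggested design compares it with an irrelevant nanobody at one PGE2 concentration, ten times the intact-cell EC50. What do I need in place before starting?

Above all, I need to know where that concentration sits on the curve after saponin. Permeabilization makes PGE2 roughly five times less potent at this sensor, and a dose that nearly saturates intact cells may give only about half the maximum. Lower affinity is at least part of it, though why affinity drops is unresolved. If I'm unknowingly mid-curve, a nanobody that increases potency will seem to raise the maximum.

I won't spend time trying to prevent the shift by matching ions, adding ATP and GTP or avoiding detergent, since none of those stops it. But different labs get different results on the loss itself, so I'll check our line before thawing any nanobody.

First, I'll prepare intact and permeabilized cells from one flask, with buffer, albumin and instrument held constant, and record raw baselines.

Second, I'll give both the suggested dose and let the signal settle. Then I'll add a saturating dose, followed by a little more.

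Third, I'll divide the response to the suggested dose by the saturating response, measuring both from baseline. The intact cells must come to about 90% or better, and the last addition must do nothing in either sample. Otherwise my starting EC50 or my top dose needs another look.

Fourth, I'll read the permeabilized result. About 90% means that the suggested design is fine. Almost no response at any dose means going back to the raw baselines, as piling on PGE2 won't help a sensor that can't respond. A clear response with a low ratio means that I need a new curve.

For that curve I'll pencil in an EC50 five to ten times higher, but that's only a planning figure, so the dilutions will run from 0.3 to 1,000 times the intact value. I'll order enough PGE2 for that now, and commit the nanobody only at a dose shown to be near maximal in permeabilized cells.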